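Dear colleague,

Molecules often owe part of their grip on each other to whatever surrounds them, so trimming a system can make true partners look like strangers.

Take Bcl-xL, which can inhibit a calcium-release channel. Remove its membrane anchor to simplify purification and the inhibition can vanish, although the protein remains folded. The anchor possibly concentrates or orients it beside the channel.

Or take a nanobody that recognises the paired histones H2A and H2B. It detects a band in blotted extract, probably because the two reassociate there, but ignores either purified histone. Testing them singly would eliminate the correct target. Both examples bear on your proposal.

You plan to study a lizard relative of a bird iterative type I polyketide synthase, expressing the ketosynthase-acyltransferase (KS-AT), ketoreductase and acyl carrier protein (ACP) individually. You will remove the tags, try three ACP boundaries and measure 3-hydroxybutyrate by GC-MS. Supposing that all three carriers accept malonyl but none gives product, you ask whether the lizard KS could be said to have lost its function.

Each of those carriers lacks its attachment, like the shortened Bcl-xL, and meets the KS without its usual neighbours, like a single histone. Three failures could thus be one artefact repeated, and you would report an evolutionary loss that your cloning had created.

With the bird enzyme, excised ACP loads but gives no detectable product with an active KS, despite changes of boundaries and conditions. *E. coli* ACP does give product, perhaps because it naturally works untethered. Neither of my analogies predicts that rescue, and for your lizard it is only a possibility, since many excised carriers work well.

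Please put *E. coli* holo-ACP in your first experiment, matching all carriers at 100 µM holo protein. Check their loading and KS priming by mass spectrometry, and include a KS cysteine-to-alanine mutant to exclude contaminating host enzymes. Product that disappears with the mutant would show that the KS functions. If no carrier works, doubt the KS fragment as well, and assay the whole synthase.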